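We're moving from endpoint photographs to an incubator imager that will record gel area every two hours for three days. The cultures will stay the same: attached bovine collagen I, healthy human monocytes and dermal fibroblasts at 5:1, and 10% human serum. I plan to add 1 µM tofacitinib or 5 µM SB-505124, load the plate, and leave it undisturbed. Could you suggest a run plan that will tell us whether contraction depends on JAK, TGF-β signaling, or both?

Schedule a pause for dosing at 24 hours. In these cultures, tofacitinib added then strongly inhibits contraction at 72 hours, whereas gels treated at loading still contract strongly. SB-505124 works when given at loading and misses its chance by 24 hours. Frequent imaging cannot reveal the effect of a schedule that isn't on the plate.

1. Assign replicate wells to vehicle, each drug at 0 hours, and each drug at 24 hours, using your planned concentrations.

2. Include tofacitinib at 1 µM on both occasions, plus a single 2 µM dose at loading to match that total. Treating twice is unproven as a substitute for waiting.

3. Give the starting doses and take baseline images. At the pause, add drug or vehicle to every well in equal volumes, keeping total solvent matched and avoiding the gel edges.

4. Use area lost by 72 hours, relative to vehicle, as the main outcome. Keep each schedule's trace separate.

5. Check viability at the end, and measure phospho-STAT3 in companion gels after dosing.

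6. Compare the tofacitinib arms. If the loading dose works in your hands, you can drop the pause. If it fails but delayed and repeated doses both work, suspect loss of drug activity and either wait or top up. If only the delayed dose works, keep day one free of tofacitinib. If none works, withhold judgment on JAK until you know phospho-STAT3 was suppressed.

Is the delayed dose certain to work? It does work under these culture conditions, and changing the camera doesn't change the biology. I can't promise it for every fibroblast donor, however, and explanations such as drug decay or compensation are only guesses. Keep both timings in your first run, with tofacitinib at 24 hours and SB-505124 at loading as your main tests.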